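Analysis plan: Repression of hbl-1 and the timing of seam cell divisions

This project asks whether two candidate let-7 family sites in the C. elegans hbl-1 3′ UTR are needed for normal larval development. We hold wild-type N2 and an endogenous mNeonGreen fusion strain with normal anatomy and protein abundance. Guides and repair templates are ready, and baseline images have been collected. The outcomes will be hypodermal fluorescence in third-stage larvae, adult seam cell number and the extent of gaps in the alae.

The primary comparison will be untagged mutants against N2. A fusion that supports normal growth may still be too weak to cause defects when overproduced, so tagged animals alone could give a false negative.

We will inject both strains to make identical, precise single and double deletions, because the tag lies too close to cross away. Scoring temperature will be fixed after a pilot at 15°C, 20°C and 25°C.

Fold derepression will be tagged mutant fluorescence divided by tagged parent fluorescence, each background-subtracted and matched for stage and cell type. RT-qPCR will check that mRNA changes similarly in both backgrounds.

All lines will receive seam cell counts and graded alae scores. Milder defects in tagged animals despite similar derepression will suggest tag interference, which we will examine by measuring a direct HBL-1 target in both parents. Since the frequency of such masking is unknown, agreement between backgrounds for a moderate allele will qualify the fusion for later phenotyping. Agreement for a severe genotype will not.

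Before declaring either site dispensable, we will test its deletion in animals lacking a parallel repressor, against that repressor mutant alone.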